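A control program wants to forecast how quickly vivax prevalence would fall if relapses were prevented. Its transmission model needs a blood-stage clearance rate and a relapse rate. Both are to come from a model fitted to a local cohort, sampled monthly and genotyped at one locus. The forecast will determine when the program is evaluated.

First establish how much longer infections could last than the cohort fit suggests. Simulate the monthly design across relapse rates, detectabilities, duration shapes and means extending to several times the fitted value. Refit under the same priors, and keep every parameter set whose estimates resemble the real ones.

Simply passing posterior draws to the forecast carries a directional error with them. One locus cannot separate persistence from same-genotype relapse, and the fit tends to fragment long infections. Duration and time to relapse both shrink. The forecast then inherits too many relapses to prevent and too rapid a loss of existing infections, so it probably promises too fast a decline.

Run the forecast for each retained set, keeping its true duration and relapse rate paired. Unless long durations proved recoverable, treat the fitted mean d as a probable lower bound, and the clearance rate 1/d as a probable upper bound. Label the original forecast as likely optimistic, and choose an evaluation date that allows for the slower scenarios.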